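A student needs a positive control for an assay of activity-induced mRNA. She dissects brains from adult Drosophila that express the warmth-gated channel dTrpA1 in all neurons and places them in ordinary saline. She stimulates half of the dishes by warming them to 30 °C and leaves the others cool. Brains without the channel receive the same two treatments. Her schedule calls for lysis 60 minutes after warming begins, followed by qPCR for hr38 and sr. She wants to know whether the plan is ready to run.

**1. How does the signal in these samples arise?**

Warming opens dTrpA1, the neurons fire, and calcium-dependent signalling switches on genes such as hr38 and sr. Their mRNA then accumulates, and qPCR reports how much was present at lysis. The measured induction therefore depends on how far the response to that particular stimulus has progressed when the brains are collected.

**2. Is there a reason to postpone her harvest?**

No. An hour is too short when dissected fly brains are stimulated with high KCl. In that case the markers are still weak, stress genes make up most of the response, and about 90 minutes is a better choice. Her brains, however, sit in ordinary saline and are driven through dTrpA1. Dissection alone does not produce the lag, and thermogenetic firing induces the markers well within an hour, even in isolated brains. She should keep the usual 60 minutes.

**3. How should she carry out and analyse the experiment?**

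She should prepare at least three independent pools for each genotype and temperature, and lyse additional pools straight after dissection to reveal any effect of incubation. At 60 minutes, she should lyse the warm and cool pools, extract RNA, remove genomic DNA and make cDNA. She then measures hr38, sr and a reference gene that is stable at both temperatures.

For each pool, ΔCt is the marker Ct minus the reference Ct. Within each genotype, ΔΔCt is the mean warm ΔCt minus the mean cool ΔCt. With primer efficiencies near 100%, the fold change is 2^(−ΔΔCt).

She should treat hr38 as the main marker. If its shift clearly exceeds both the replicate scatter and any shift caused by warming brains without the channel, she has her positive control.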